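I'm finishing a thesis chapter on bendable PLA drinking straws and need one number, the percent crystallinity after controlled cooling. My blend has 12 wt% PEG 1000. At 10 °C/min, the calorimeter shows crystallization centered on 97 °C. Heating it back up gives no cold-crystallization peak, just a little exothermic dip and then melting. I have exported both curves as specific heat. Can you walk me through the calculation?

A quick answer would probably come out about 30% too high in relative terms, because it would label your crystals α′ and divide by roughly 82 J/g instead of 107 J/g. With this much PEG, crystallization at 97 °C can yield α. Your dip may simply be the conversion of some α′ that crept in while you reheated.

Start by subtracting the molten blend's heat capacity, extrapolated downward, from both curves. Integrate from the melt to each temperature, then divide by the real PLA fraction, remembering that some PEG may have seeped out. Call this H, and make sure the curves agree just above the glass transition.

Next, plot the cooling H divided by the α enthalpy, 45.7 + 0.74T − 0.0011T² J/g, with T in °C. The highest point, multiplied by 100, is your number.

Also integrate the dip. An area far below 4 J/g argues against a sample that is around one-third α′. Your composition hasn't been directly confirmed as α, so X-ray a cooled piece if possible, and state both the assignment and the equation in your chapter.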